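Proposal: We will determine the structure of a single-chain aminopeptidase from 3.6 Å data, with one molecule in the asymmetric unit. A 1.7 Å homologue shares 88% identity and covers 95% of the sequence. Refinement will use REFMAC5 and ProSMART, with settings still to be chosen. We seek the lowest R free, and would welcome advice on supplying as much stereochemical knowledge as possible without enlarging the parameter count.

Review: Most readers will ask whether the homologue is close enough, but it comfortably clears 75% in both identity and coverage.

My concern is the assumption that knowledge is free whenever it adds no parameters. Anything put into a fit can move its solution, and counting parameters won't tell you whether the move is an improvement.

Your wording points straight to riding hydrogens, whose positions follow from their parent atoms. In REFMAC5 at worse than 3 Å, they usually raise R free by about half a percentage point. Nobody has established why, and the evidence comes from one older version, but including them would probably cost you on the very measure you want to lower.

Specify MAKE HYDROGEN NO, and keep automatic X-ray weighting, which usually beats a small fixed weight. Run 40 cycles with homologue restraints alone, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Then refine that output for 20 cycles, replacing those restraints with jelly-body restraints at sigma 0.01, so that the model can relax into your data.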